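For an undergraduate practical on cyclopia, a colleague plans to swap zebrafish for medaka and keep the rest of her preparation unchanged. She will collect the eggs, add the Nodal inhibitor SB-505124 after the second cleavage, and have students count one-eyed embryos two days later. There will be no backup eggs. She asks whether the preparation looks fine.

A count from those dishes could miss the cyclopia altogether, because medaka dosed before blastula can disintegrate and leave no eyes to examine. The cause is unknown and the evidence is slight, from one strain, but waiting costs only hours. She can check the earlier start another week by comparing both timings against solvent controls. For the class, she should hold the eggs at 28 °C until blastula (stage 11), add the inhibitor to 7.5 µM, and have students score them beside solvent-treated siblings about 45 hours after fertilization.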